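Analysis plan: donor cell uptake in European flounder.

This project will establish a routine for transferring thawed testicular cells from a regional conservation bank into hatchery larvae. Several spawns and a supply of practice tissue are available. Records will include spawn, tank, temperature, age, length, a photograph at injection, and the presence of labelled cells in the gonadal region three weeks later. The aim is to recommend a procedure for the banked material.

The primary comparison will be recipient stage, with every spawn supplying groups before, entering, finishing and past metamorphosis. Defaulting to the youngest injectable fish could miss the receptive period: in Senegalese sole, larvae entering metamorphosis can incorporate cells over twice as often as younger or older ones. Support for that pattern is limited, and flounder may differ. For each stage and spawn, we will calculate incorporation as positive larvae divided by larvae examined, reporting survival separately against uninjected siblings. Banked cells will be used only after one stage performs well across spawns.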